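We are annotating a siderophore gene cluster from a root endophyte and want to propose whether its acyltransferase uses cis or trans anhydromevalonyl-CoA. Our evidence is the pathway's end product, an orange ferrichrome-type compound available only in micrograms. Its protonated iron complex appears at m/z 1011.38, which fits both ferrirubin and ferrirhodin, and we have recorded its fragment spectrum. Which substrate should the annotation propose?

Remove the iron with 8-hydroxyquinoline and fragment the protonated ligand before proposing either substrate. Isomers weigh the same, so spectra distinguish them only through different breakdown pathways. These complexes fragment similarly, whereas their free ligands diverge, for unknown reasons.

Replacing iron with three hydrogens subtracts 52.91 Da, giving m/z 958.473. The trans ligand expels internal hydroxyornithine while keeping every acyl group, so expect a strong peak at 958.473 − 130.074 = 828.399. The cis ligand mainly sheds acyl groups, giving 958.473 − 112.052n for n = 1–3. Provisionally propose the substrate matching the dominant pattern.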